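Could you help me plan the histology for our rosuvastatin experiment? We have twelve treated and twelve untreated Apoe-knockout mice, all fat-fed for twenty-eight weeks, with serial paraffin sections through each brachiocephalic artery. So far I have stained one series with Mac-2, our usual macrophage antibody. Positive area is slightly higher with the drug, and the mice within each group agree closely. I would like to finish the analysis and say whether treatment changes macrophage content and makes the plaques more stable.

A Mac-2 signal reflects both how many macrophages are present and what proportion of them carry galectin-3, the protein being detected. In advanced, untreated plaques that proportion can be well under half, and statin treatment pushes it up. Your small increase could therefore accompany a real decrease in macrophages. Close agreement between mice offers no protection, because the bias is systematic.

First, and above all, stain another series for CD68. Base your answer about macrophage content on this broader marker.

Second, include galectin-3 and a nuclear counterstain, using adjacent sections if double labelling fails. Score three to five sections from each mouse, covering the full plaque each time.

Third, obtain each animal's f = double-positive cells / all CD68-positive cells. Give it its own figure panel, since it tells you about the kind of macrophage present.

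Fourth, compare f between the groups and see whether the measurements fit together:

Macrophage ratio (treated/untreated) ≈ Mac-2 ratio × f(untreated)/f(treated).

Purely as arithmetic, a Mac-2 ratio of 1.2 with f moving from 0.25 to 0.50 gives 0.6, turning an apparent rise into a fall. Expect only loose agreement with CD68, as you are mixing areas with counts, and keep the direct measurement as your result. Do not take f from the literature, where estimates are sparse and may not transfer to your staining conditions.

Fifth, examine how much CD68 coincides with smooth muscle actin. Smooth muscle cells can switch CD68 on and actin off, so make no firm claim about cell origin without lineage tracing.

Sixth, quantify collagen, smooth muscle content and necrotic core size. You need these before saying anything about stability.

Should you present the work before the new slides are ready, label the axis "Mac-2-positive area" and explain that overall macrophage content has yet to be established.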